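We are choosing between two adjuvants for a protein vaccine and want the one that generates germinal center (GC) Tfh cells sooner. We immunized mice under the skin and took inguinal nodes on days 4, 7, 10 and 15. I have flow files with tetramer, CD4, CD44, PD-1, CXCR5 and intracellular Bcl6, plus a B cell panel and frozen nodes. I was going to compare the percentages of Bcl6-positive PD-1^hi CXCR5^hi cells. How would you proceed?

Replace percent positive with Bcl6 mean fluorescence intensity (MFI), judged against intermediate PD-1+ CXCR5+ cells in the same tube. Priming alone makes cells Bcl6-positive, and they can reach your high gate before any GC exists. The far brighter GC-Tfh state needs B cells, so your percentages could reward an adjuvant that merely primes faster.

1. Draw identical CXCR5-negative, intermediate and high gates on tetramer-positive CD44^hi CD4+ cells in both groups.
2. For each mouse, subtract naive MFI from the high and intermediate MFIs, then divide the first difference by the second. A value near 1 suggests the early stage. Keep the raw MFIs in view, because the denominator can shift.
3. Count GC B cells, and stain the frozen nodes for GL7+ IgD-negative areas.
4. Rank the adjuvants by the first day with both GCs and a ratio clearly above 1.

This pattern comes from influenza infection, and evidence from other labs is mixed. Protein vaccines may run on another schedule, so check that your ratio climbs as your own GCs develop.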